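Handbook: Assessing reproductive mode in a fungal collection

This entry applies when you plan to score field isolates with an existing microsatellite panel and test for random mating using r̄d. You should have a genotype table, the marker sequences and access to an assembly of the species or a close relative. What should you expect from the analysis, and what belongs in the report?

Expect r̄d near zero under random mating, provided the loci are unlinked. Published fungal markers can overlap, which is likely to shift the value upward and mimic clonality. Neither the frequency of overlaps nor the size of the shift is established.

1. Align every marker to the assembly with blastn before testing. A genotype table cannot show that two columns cover the same DNA.
2. Group nested, overlapping and neighbouring hits, since these are tightly linked. If there are none, test the whole panel, bearing in mind that different contigs can still be linked.
3. As a first remedy, choose one representative per group. This removes the known overlap.
4. Rebuild multilocus genotypes and repeat clone correction, because the smaller panel may distinguish fewer genotypes.
5. Test both panels with 999 permutations, then switch representatives to see whether your choice matters.
6. If the conclusion changes, remove the same number of unrelated markers from the whole panel. This helps separate redundancy from reduced power.
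7. Report matching conclusions as robust to pruning. When they conflict, adopt the pruned conclusion and describe what step 6 suggests about power.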